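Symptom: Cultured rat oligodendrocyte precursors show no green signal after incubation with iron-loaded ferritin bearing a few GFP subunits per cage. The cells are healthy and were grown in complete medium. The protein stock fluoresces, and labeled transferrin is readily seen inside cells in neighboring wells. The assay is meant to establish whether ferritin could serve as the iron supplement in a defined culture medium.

Cause: Fluorescence counts tags, and loaded ferritin may bring a thousand iron atoms with each one. Adequate delivery can therefore go unseen. GFP might also hamper binding.

Remedy: Deprive trafficking-competent cells of iron, then add untagged, loaded ferritin in transferrin-free medium. Check whether a starvation marker, such as elevated transferrin receptor mRNA, falls compared with unsupplemented wells. Validate that marker in your cells using iron-loaded transferrin. Include iron-free ferritin, heat-denatured ferritin and matched free iron. Superior rescue by intact, loaded ferritin supports delivery, although the entry route remains unproven.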